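A pharmacologist who sees a fatty-acid-linked oligonucleotide emerge from a sizing column alongside albumin will assume that albumin carries it. The peak can nevertheless survive in plasma that has no albumin, possibly because rarer proteins of much the same size bind the drug's backbone. Identifying the carrier calls for removing candidates and adding them back.

An RNA biologist may similarly count every viral read of 21–23 nucleotides as a silencing RNA. With the virus LCMV, other fragments, probably from messenger RNA ends, enter that window and are betrayed by an extra G at one end. In both fields, size admits several identities, and expectation picks one.

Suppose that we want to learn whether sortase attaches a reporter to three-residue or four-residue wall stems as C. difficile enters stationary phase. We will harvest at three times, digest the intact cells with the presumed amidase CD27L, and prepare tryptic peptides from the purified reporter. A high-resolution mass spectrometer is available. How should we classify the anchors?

Sorting by size is unsafe whenever a larger thing can be shortened to match a smaller one, because both end up in the same bin. Our equivalent of the albumin peak or RNA window is an addition of 372.164 Da. It fits a complete tripeptide, but equally a tetrapeptide missing its first alanine. Trusting the enzyme's annotation would score four-residue stems as three-residue stems and could reverse the apparent preference.

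This preparation does yield anchors that lack L-Ala and start at D-Glu, although whether CD27L or the cells' hydrolases trim them is unsettled. A lone alanine is therefore most likely the C-terminal, fourth-position residue.

Search for both trimmed and untrimmed forms. Provisionally treat 301.127 Da as a trimmed tripeptide, 372.164 Da as a trimmed tetrapeptide, and 358.149 Da as its glycine-ended counterpart. At each harvest, fragment the 372.164 Da species, and count it as a tetrapeptide when several ions show Glu lost before alanine (129.043 Da) and alanine lost from a C terminus (89.048 Da).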